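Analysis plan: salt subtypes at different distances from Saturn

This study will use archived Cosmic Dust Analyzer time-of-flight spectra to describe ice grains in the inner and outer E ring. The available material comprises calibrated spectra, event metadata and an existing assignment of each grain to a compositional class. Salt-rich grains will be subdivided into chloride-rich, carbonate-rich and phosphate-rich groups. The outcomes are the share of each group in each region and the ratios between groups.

The customary estimate divides each subtype count by the entire salt-rich class, but admission to that class may itself depend on subtype. Spectra triggered by Na⁺ reaching the multiplier omit this defining line. Chloride-rich and carbonate-rich grains remain identifiable from clusters that phosphate-rich grains lack, so the latter appear to be selectively excluded. Filters on signal strength or high-mass coverage leave this loss untouched. We will therefore proceed as follows in each region.

1. Every spectrum will be coded as impact-triggered or ion-triggered, using metadata or the presence of the earliest lines. Subtype counts will be presented by mode.

2. We will calculate f, the proportion of salt-rich spectra triggered on impact. Association will be assessed as f^k when all k phosphate spectra are impact-triggered, and by the binomial tail otherwise.

3. If the association is strong, the primary analysis in both regions will use impact-triggered spectra exclusively. For k phosphate-rich members among N such salt-rich spectra, we will report p = k/N and its standard error, √[p(1−p)/N]. Small counts will receive exact binomial intervals.

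4. Ratios between subtypes will be recounted within this subset, rather than rescaled by f.

5. Unrestricted phosphate shares will be reported as conservative low estimates, and each conclusion will be checked against them.

We anticipate retaining about one spectrum in three, in which case omitting the restriction would probably leave phosphate's share too low by a factor approaching three. The factor will be measured separately by region, since a different mix of trigger modes could imitate a difference in composition.

The proposed mechanism is plausible but is inferred from few detections. We will test it by reclassifying impact-triggered spectra cropped just after Na⁺, and by searching ion-triggered spectra in other classes for the 125, 165 and 187 u pattern. Our estimates assume equal impact-triggering probabilities across subtypes and will overstate phosphate if it triggers on impact more readily.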